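Attaching a label changes what a molecule can touch, even when the product looks correct. A short peptide left by an early stop codon, for example, can apparently do the whole protein's job, yet lose that ability when tagged, possibly through disturbed folding or binding. A band on a blot proves only that it accumulates.

Likewise, the NMR reference label ATSL can restrain the mobile arm of a carrier protein, probably by sticking to the protein's surface. Mass spectrometry reports one clean species, and the trouble appears only in measurements sensitive to the arm's behaviour. Both labels pass inspection while changing their carriers.

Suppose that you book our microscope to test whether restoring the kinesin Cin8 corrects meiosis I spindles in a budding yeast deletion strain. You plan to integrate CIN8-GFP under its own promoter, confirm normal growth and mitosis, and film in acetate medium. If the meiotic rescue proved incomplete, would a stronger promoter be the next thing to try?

Here a single labelled version represents the native protein, so any obstruction by the label will read as a shortcoming of the gene or its dose. Cin8 is in the peptide's position, and mitotic rescue, like the clean mass, answers a different question. Raising expression could conceal a weak fusion or add defects of its own.

In fission yeast, tagged spindle motors can pass growth, mitotic and spore-count controls and still partly fail in meiosis I. That is grounds for suspicion in budding yeast, so we recommend trying untagged CIN8 at the same site first. Film both versions beside wild type in rich-medium mitosis, mitosis in acetate growth medium and meiosis I. Compare assembly, metaphase and anaphase in about twenty cells each. If only the untagged copy rescues fully, the tag is implicated, and you should measure the fusion only in unaffected phases.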